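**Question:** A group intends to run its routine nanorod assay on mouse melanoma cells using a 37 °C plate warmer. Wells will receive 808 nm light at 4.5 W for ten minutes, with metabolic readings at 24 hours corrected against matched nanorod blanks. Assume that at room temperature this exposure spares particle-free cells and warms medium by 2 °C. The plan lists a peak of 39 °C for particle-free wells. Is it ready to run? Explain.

**Model answer:** Gold's contribution to the optical readout is the familiar worry, and the matched blanks deal with it. The unsupported step is the use of a calculation to extend a cool-condition survival result to warm conditions. Such a calculation holds only if the measured temperature is the one that the living material feels. Any unmeasured excess can go unnoticed when there are many degrees to spare, then become destructive when there are few.

From room temperature, these cells have about 20 °C to go before damage begins. On the warmer they have as little as 4 °C, and the irradiated layer probably exceeds the bulk reading, although that explanation is unproven. The plan is thus likely to underestimate laser injury and overstate what the nanorods achieve.

It is not ready. Moving to 37 °C can cut the power tolerated without particles roughly three- to fivefold, even when the calculated thermal dose is negligible. The group should presume 4.5 W harmful and titrate afresh from about a tenth of it, testing 0, 0.5, 1, 1.5, 2 and 2.5 W with the final plate, volume and warmer. They should assess metabolism, cell number and death at 24 hours against unirradiated wells warmed for the same time, then select a power below the first decline that retains 90% viability across three experiments.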